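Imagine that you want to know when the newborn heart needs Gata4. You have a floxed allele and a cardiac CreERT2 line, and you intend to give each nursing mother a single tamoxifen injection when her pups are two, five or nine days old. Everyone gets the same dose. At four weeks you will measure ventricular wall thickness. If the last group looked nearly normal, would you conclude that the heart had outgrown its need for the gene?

A fixed dose of tamoxifen can delete very different amounts at different ages. With Pkd1 in the kidney, one maternal injection gives a measured loss of about a quarter of floxed alleles on day one or two, under a tenth on days three to five, and about one in a hundred by days eight to ten. My own suspicion is that Cre activity, or its access to the locus, shifts as the pup matures. But those numbers belong to one allele and Cre line, and liver cyst formation holds up between days five and ten. You have to find out what your hearts do, or you could mistake an intact gene for a dispensable one.

So, before anything else, run your regimen on all three days in separate litters. Take about three pups per group from different mothers, add uninduced controls, and harvest at one age. Measure Gata4 itself in heart DNA. A Rosa26 reporter won't necessarily tell you the same thing.

You can use duplex droplet digital PCR, with 100 nanograms per 25 microliters, one amplicon inside the floxed segment and one outside. If a null allele would confuse the counts, use Cre-positive flox/+ littermates. For them, percent deletion is 200 × (1 − R/R0), where R is inside over outside and R0 is the wild-type ratio.

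Now, the piece that Cre removes can survive for months as a circle, and your inside amplicon still counts it. Ratios can therefore understate deletion, including those kidney numbers. Confirm all three ages with a calibrated assay across the recombined junction. For day nine, start there and plan for one percent or less, since one percent moves the ratio by just 0.005. Merge wells until you have at least a hundred positives, for about ten percent counting error, and let undeleted controls set your detection limit.

If deletion is adequate and similar, compare your ventricles. If it falls, move induction earlier or adjust the dose, and measure again before you breed the main cohort.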